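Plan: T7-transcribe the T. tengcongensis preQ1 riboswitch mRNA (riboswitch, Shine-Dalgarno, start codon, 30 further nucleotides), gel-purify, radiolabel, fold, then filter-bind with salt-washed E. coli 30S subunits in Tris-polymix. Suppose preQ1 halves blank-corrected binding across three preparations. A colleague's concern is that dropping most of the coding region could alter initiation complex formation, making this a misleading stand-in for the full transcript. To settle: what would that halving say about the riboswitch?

The truncation would matter if it removed something the 30S subunit needs to contact, or something the riboswitch needs in order to switch. A bound subunit covers roughly 20 nucleotides upstream of the start codon and about 15 downstream. With 30 nucleotides beyond the start codon, the construct contains that whole footprint with room to spare.

The switch is also local. This aptamer forms a compact pseudoknot that overlaps the beginning of the Shine-Dalgarno sequence, so the ligand pocket and the bases it sequesters are all present. Distant coding sequence would have to pair back and outcompete that nearby fold to change the mechanism, and nothing here suggests it does. A longer RNA might bind subunits somewhat differently overall, partly through extra nonspecific contacts, but the comparison is between the same RNA with and without preQ1. Shortening is common to both arms and gives no reason for a ligand response to appear. The short construct is a suitable stand-in for this question.

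A blank-corrected halving across three preparations would therefore mean that preQ1 binding to the RNA is enough to reduce 30S recruitment about twofold under these conditions, with no additional regulatory protein. That is the behaviour expected of a translational off switch that makes its ribosome binding site less accessible, turning binding down without abolishing it.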